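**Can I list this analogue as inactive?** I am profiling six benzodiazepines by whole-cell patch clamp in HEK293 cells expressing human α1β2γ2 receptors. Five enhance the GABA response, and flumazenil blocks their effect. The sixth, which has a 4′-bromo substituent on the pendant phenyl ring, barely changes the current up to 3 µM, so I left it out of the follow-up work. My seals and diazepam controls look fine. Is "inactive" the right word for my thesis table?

**Best answer:** The 4′ halogen stands out. Such compounds can potentiate through the classical benzodiazepine site while inhibiting elsewhere, leaving almost no net change. Your sixth analogue needs a full curve with flumazenil present. Blocking the potentiation can expose a loss of roughly a third of the current.

1. Record 1–3000 nM compound with and without 3 µM flumazenil, using GABA near EC10. Pre-apply both drugs, and take fresh cells if washout is poor.
2. Verify that flumazenil abolishes diazepam potentiation.
3. At each concentration, calculate A = I(GABA + compound) / I(GABA) and B = I(GABA + flumazenil + compound) / I(GABA + flumazenil).
4. Correct both against time-matched controls, since rundown looks like inhibition.
5. Gather at least four independent experiments. Accept inhibition only if it deepens with concentration and the confidence interval of its plateau excludes 1.

If A stays flat while B drops, your table should say "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions." If neither moves, write "no detectable modulation under these conditions" and test for silent binding by diazepam competition. Don't begin with that competition experiment, because inhibition elsewhere would also shrink the diazepam response and pass for antagonism.

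Should A move on repetition, a similar fall in both curves means inhibition independent of the classical site. A rise in A with B at 1 means classical-site potentiation. If both rise, add more flumazenil, which should suppress the response if your compound was simply outcompeting it.

Keep the wording cautious. The evidence for masking is limited to very few compounds at one subtype, and the inhibitory site is unknown, so the bromine alone proves nothing. For an independent check, use receptors lacking a functional benzodiazepine site, where the inhibition should appear without flumazenil.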